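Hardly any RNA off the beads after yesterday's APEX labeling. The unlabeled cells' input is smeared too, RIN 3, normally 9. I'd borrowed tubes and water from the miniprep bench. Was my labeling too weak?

Your RNA is degraded, most likely by RNase A from the miniprep bench, where it's in the resuspension buffer. Weak labeling wouldn't give unlabeled input a RIN of 3.

Discard the borrowed supplies and any buffers made with that water. Clean your bench and pipettes with RNase decontaminant, and use fresh RNase-free tubes, water and filter tips.

Before relabeling, extract spare cells, lysing straight into TRIzol or RLT. If the RIN is back around 9, repeat with the same labeling conditions. If not, replace the extraction reagents and run a known intact RNA alongside to check the assay.

Yesterday's samples aren't worth sequencing. Next time, check for a RIN above 8 before committing beads, and save some RNA for a streptavidin dot blot in case yield stays low.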